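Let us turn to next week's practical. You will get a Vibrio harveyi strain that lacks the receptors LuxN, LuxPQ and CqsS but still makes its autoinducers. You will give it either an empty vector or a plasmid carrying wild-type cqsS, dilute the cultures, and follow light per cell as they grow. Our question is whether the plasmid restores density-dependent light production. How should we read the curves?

You would need care if you were using darkness to declare a mutant kinase normal. Some plasmid-expressed CqsS mutants repress light completely despite weak autophosphorylation in vitro, so that claim calls for a direct assay. But our gene is wild type, and our question concerns the light itself. The curves measure exactly what we want to know. Plot light per cell against density. If the empty-vector culture stays bright, while the cqsS culture dims when dilute and brightens as it grows, conclude that the plasmid restores density-dependent control.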